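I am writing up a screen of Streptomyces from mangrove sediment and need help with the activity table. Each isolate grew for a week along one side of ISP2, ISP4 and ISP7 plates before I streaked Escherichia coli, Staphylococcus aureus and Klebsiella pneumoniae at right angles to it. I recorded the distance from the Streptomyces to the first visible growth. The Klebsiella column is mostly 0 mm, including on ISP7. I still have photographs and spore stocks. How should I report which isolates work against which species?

The Klebsiella zeros on ISP7 stand out, because you measured only as far as the first growth. With that combination, the indicator can grow right beside an active Streptomyces and disappear farther along. This paradoxical zone, or Eagle effect, scores 0 mm even when a long stretch is completely inhibited. The evidence is narrow and its frequency elsewhere is unknown, so begin with those photographs and then examine the rest.

1. Follow each streak to its far end, alongside a producer-free control on the same medium. This rereading matters most, since it can turn an apparent negative into a candidate.
2. If controls are missing, photographs are cropped or inoculation was uneven, rerun from your stocks. Swab indicators evenly at 0.5 McFarland, as a loop running dry can imitate distant inhibition. Make full-length streaks about 2 cm apart and mark their ends. Include replicate controls on agar of the same age, which must grow evenly throughout.
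3. Divide each streak into normal growth, impaired growth and no growth. Call growth impaired only when it is thinner than the range seen among controls.
4. Measure where each affected stretch starts and ends, counting from the producer's edge. Its length is the end distance minus the start distance. Add up complete and partial inhibition separately.
5. Mark cases with better growth near the producer, and say whether that growth is confluent or consists of individual colonies that may be resistant variants.
6. Repeat those cases from fresh inoculum, including streaks made in the reverse direction. A real zone should hold its position relative to the producer. An extract dilution series can add evidence of an inhibitory compound.

For each isolate, indicator and medium, your table should show both totals, the zone positions and any paradoxical pattern. Reserve "inactive under the tested conditions" for streaks indistinguishable from their controls throughout. Describe distant zones without claiming a mechanism or potency, because the proposed explanations remain untested.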